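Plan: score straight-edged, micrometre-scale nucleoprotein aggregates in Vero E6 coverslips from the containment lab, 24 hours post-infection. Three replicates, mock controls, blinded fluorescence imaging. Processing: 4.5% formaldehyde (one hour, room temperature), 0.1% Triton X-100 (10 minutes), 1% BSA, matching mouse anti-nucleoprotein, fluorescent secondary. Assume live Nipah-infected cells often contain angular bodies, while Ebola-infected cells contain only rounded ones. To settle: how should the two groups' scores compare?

The Nipah coverslips should score clearly higher, with angular bodies in many infected cells across all three replicates. Ebola coverslips should score at or near zero, showing rounded inclusions, and mocks should show only background staining.

Could processing create the straight edges? That would require nucleoprotein to rearrange into ordered, micrometre-scale bodies during fixation or permeabilization. Formaldehyde cross-links proteins largely where they sit, which hinders such rearrangement, and Triton arrives only after a full hour of fixation. Some shrinkage or alteration of small condensates is possible, but neither is a plausible way to turn large rounded inclusions into faceted ones. Both groups also receive the same processing, and the Nipah bodies are already angular in life, so fixation should preserve the existing difference.

Occasional touching Ebola inclusions may look straight-sided, but blinded scoring against a fixed shape criterion should keep these calls rare. Report the percentage of nucleoprotein-positive cells with at least one angular body in each replicate. The higher Nipah score can be read as a real difference in inclusion shape at 24 hours.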